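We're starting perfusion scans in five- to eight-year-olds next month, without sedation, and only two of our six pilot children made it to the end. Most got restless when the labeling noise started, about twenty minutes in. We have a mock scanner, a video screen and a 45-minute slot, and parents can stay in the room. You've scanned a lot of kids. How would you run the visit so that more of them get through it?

I'd move the perfusion scan to the first five minutes and rehearse its sound beforehand. Your pilots met a new noise just as their patience was probably running out, and this tackles both.

1. Send home a recording of your actual labeling sequence a week ahead, so parents can play statues with it for a few minutes daily.
2. Spend 15 to 20 minutes in the mock scanner before the slot, with the same sounds and feedback on keeping still. Offer a second practice visit to anyone who can't manage five minutes.
3. After a toilet stop, allow ten minutes for settling, with well-fitting ear protection, padding and a blanket. Have a screened parent keep a hand on their leg.
4. Start a film they've chosen, check they can hear it, and keep it running between scans. Use one for every child, since it affects perfusion.
5. Run the localizer, ASL with M0, then the T1, aiming for under 20 minutes altogether. Two three-minute ASL runs give you a better chance of something usable.
6. Announce each new noise, praise them between scans, and give a prize regardless.

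Use the spare time for a break and a repeat, and stop and rebook if a child is distressed. Try this on a few more pilots, especially five-year-olds. If the noise still upsets them, ask your physicist about quieter gradient settings or pulsed ASL before the study starts.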